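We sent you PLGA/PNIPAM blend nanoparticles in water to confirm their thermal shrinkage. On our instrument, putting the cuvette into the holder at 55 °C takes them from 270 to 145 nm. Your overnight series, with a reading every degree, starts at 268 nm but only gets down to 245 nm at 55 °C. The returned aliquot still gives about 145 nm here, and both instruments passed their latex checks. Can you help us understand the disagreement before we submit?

Heating rate is the likely explanation, and both results can be right. With uncrosslinked PNIPAM, the hot size depends on how fast the sample crosses the transition near 32 to 35 °C. Your sudden jump can trap small particles, whereas our overnight ramp can hide almost all the reduction. In water, waiting is unlikely to close the gap.

We should also verify the viscosity in both sets of files. Water falls from 0.89 mPa·s at 25 °C to 0.50 at 55 °C. If your software kept the room temperature value, your 145 nm recalculates to about 257 nm, close to our 245 nm. Latex checks at room temperature would miss this.

To separate these, we should both measure latex at 55 °C, then run fresh aliquots at the same concentration using each other's heating protocol. Incorrect latex sizes point to settings or temperature control, while sizes that follow the protocol point to heating history. Free PNIPAM can also form its own globules, which are smaller after fast heating and pull the average down. To check, pellet the particles cold and warm the supernatant, where a sharp rise in scattering would reveal free polymer.

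If your result holds, report the reduction from direct jumps, with the heating rate, medium, time since heating and recovery over three cycles. Use stepped ramps to locate the transition. I would call it a size reduction, since 270 to 145 nm means losing about 85% of the volume, a lot for a PLGA blend. The particles may instead be breaking up and rebuilding on cooling, which DLS sizes alone cannot distinguish from shrinkage.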